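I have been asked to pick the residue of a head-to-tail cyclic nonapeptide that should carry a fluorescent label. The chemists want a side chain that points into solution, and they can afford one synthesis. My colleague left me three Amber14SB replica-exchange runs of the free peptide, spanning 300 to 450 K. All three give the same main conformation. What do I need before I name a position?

Most people would rank side-chain exposure in that conformation. But escaping a ring conformation can require neighboring ψ angles to flip together, so all three runs could be stuck alike. I'll look for flips in both directions, then separately try a hotter ladder, simulated tempering and Amber96 ψ parameters. If extra heat alone depletes the conformation at 300 K, I'll suspect trapping. To choose the site, I'll pool equal numbers of 300 K frames from Amber96 and Amber14SB under both samplers and use the largest cluster, since false folds tend to vary while the native one recurs.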